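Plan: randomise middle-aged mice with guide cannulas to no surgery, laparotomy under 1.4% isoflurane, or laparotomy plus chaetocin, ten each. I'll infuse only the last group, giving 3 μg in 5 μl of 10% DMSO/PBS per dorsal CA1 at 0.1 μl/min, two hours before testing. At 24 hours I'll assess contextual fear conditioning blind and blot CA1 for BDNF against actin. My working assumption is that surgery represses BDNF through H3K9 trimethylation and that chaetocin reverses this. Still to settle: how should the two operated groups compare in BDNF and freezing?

On the working assumption, laparotomy should lower CA1 BDNF and contextual freezing, and chaetocin should move both back towards the unoperated values. The chaetocin group would then have the stronger BDNF band and freeze more.

However, that group alone receives an infusion, so could the vehicle change BDNF by itself? For this to be negligible, the exposure would have to be small, or shared by both operated groups. Neither is true. A usual mouse CA1 infusion is roughly 0.5 to 1 μl, and 5 μl is a substantial fraction of the volume of the whole hippocampus on that side. Even at this slow rate, it will distend tissue and spread beyond CA1. The 10% DMSO is about 1.4 M, strongly hyperosmotic and able to alter neuronal excitability, and it goes directly into the tissue being blotted. Delivery also takes 50 minutes per side, with the accompanying handling or sedation, just two hours before testing. Guide cannulas in every group control only for implantation.

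BDNF responds to injury, activity and stress within hours. Local injury could raise it and mimic rescue, while stress or tissue damage could lower it. Freezing could fall because the hippocampus is disrupted, or appear to rise because the mice are sluggish. These effects could be as large as the drug's, and blind scoring cannot separate them.

As planned, the chaetocin group may come out higher, but the direction is not dependable, and a difference could not be assigned to chaetocin. I need a laparotomy plus vehicle group with identical volume, rate and timing as the main comparator. I should also cut the volume to about 0.5 to 1 μl, resetting the dose to what stays dissolved, and measure locomotion and H3K9me3. Higher BDNF and freezing than in that vehicle group, with lower H3K9me3, would support the hypothesis.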